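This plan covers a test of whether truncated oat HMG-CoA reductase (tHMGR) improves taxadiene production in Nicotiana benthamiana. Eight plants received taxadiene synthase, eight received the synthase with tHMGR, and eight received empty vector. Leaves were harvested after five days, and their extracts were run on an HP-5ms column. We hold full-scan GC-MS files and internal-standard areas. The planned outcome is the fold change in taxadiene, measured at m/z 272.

Before calculating any ratio, we will add plants expressing tHMGR without the synthase. In this species, tHMGR raises a native compound that nearly coelutes with taxadiene and shares m/z 272, 257, 122 and 107, so it can mimic a gain that empty vector cannot expose. We will trace its extra ions, 218, 203, 175 and 147, across the peak. If it is present, we will adjust the chromatography until the compounds separate, then integrate only the synthase-dependent peak matching taxadiene's spectrum. If they stay merged, we will report the effect as undetermined.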